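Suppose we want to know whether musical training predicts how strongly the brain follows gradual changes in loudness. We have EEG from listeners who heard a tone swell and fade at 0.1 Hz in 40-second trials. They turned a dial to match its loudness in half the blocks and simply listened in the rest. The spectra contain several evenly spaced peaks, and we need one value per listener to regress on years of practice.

Begin by writing a trial as s0 = S + T + R + N, where S is slow sensory tracking, T is brief evoked activity, R is rating activity and N is noise.

If S roughly follows the stimulus, it lies mainly at f0 = 0.1 Hz. Dial turning occurs on both the rise and the fall, so R can repeat twice per cycle and need not be sinusoidal. It can thus feed harmonics while barely touching f0. A sum of peaks might then relate musicianship to dial handling, so we score f0 alone.

However, T can recur with every swell, putting power at f0 even when S is zero. We must remove it first, identically in all blocks.

1. Preserve S with a high-pass cutoff of 0.02 Hz or lower. Use average-referenced data from a predefined cluster around Cz, and inspect the transients' duration.
2. Take a 0.5-second moving mean of s0, giving s1, which retains slow activity and transients.
3. Apply a 2-second median filter to s1, then a Gaussian of 1-second full width at half maximum. This gives s2, which largely lacks the transients. Adjust the windows if needed, staying well below one cycle.
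4. Since s1 − s2 estimates T, keep s0 − s1 + s2.
5. Fourier transform each four-cycle trial and average log power to get L. Bins lie 1/40 Hz apart, and neighbors estimate N, so the score is L(0.1) − [L(0.075) + L(0.125)]/2.
6. True tracking has a consistent phase φ at f0, so compute |mean(exp(iφ))| across trials.

Run the regression only if scores exceed zero across listeners and coherence exceeds a random-phase null. Cleaned auditory data may fail, in which case report no reliable response, without substituting harmonics.

Finally, R vanishes during simple listening. Compare block types at each frequency, including f0, since evidence that rating spares it is limited. Admit a harmonic only if it survives in the listening blocks, and estimate it there.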